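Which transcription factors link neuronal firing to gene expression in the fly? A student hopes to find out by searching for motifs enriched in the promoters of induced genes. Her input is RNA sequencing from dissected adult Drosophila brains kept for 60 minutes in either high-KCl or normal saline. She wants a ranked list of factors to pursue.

Motif enrichment reflects whichever genes pass the threshold, and a gene passes only once enough mRNA has accumulated. Under KCl, activity transcripts accumulate later than under optogenetic or thermogenetic firing. At 60 minutes even hr38 has only roughly doubled or tripled, so stress genes fill most of the list. It follows that her ranking would probably favor stress regulators.

She should therefore repeat both treatments for 90 minutes, lyse immediately, and search that list instead. Since this timing is only lightly tested, she should first confirm that hr38 rises clearly and heat-shock genes no longer dominate.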